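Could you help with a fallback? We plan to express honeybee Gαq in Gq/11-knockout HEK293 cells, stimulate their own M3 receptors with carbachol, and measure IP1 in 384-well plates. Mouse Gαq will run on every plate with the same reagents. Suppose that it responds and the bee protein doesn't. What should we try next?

A faulty kit would be excluded by that mouse response. However, you would be judging a newcomer under conditions proved only for a strong performer, and modest activity can fall entirely below detection. A weakened bacterial CRISPR defence can fail a phage plaque test while still rejecting plasmids, probably because repeated infection overwhelms partial protection. Your bee protein could likewise be discarded while functional.

Nematode Gαq suggests a remedy. It can stay flat with added RIC-8A, a folding chaperone, and flat with extra M3, but respond to the pair. Results differ between laboratories, and for bees this is only a suspicion. So try both at once, using 3 µg Gαq, 2 µg RIC-8A and 0.6 µg M3 per 10 cm dish. Check it beside each single addition and neither, with matched controls lacking Gαq, and look for a response that rises with carbachol dose.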